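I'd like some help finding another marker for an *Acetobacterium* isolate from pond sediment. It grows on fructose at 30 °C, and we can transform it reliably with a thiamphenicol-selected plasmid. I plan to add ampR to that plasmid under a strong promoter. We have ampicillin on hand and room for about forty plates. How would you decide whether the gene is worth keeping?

With an environmental isolate, people first worry about getting DNA in, but your established plasmid takes care of that.

The harder part is deciding what would count as a no. You want to know whether any practical condition makes the gene useful, and each experiment samples only a few. A search confined to the most familiar condition can come back empty while a good one lies next door. For you, that would mean seeing no advantage on ampicillin plates and giving up a marker in an organism that has few.

There is a reason to take this seriously. In another acetogen, *Eubacterium limosum*, ampR offers nothing on ampicillin agar, yet protects in broth and works on carbenicillin agar at about 15–25 µg/ml. The cause is unknown, so I can't promise that your isolate will favour the same drug or dose.

Test a related drug and liquid culture before you rule the gene out. Pour separate ampicillin and carbenicillin series at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, which takes eighteen plates. Keep those close steps, because a window less than twofold wide can vanish between threefold dilutions. Put the ampR strain on one half of each plate and cells with the parent plasmid on the other, and run the same series in broth. Where both strains stop at the same dose, try finer steps just below it. Then use your remaining plates to test the best condition on fresh transformants beside a no-DNA control, and confirm that the colonies carry the plasmid.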